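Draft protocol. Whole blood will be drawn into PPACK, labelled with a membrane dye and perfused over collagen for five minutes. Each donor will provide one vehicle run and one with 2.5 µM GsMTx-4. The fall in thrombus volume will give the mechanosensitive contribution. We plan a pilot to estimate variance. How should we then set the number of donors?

Comments. The sample size will rest on a difference that credits one target with everything a drug does. Any second process that the drug disturbs enters that difference, and replication cannot remove it. In autophagy assays, prolonged treatment with a degradation blocker can change reporter spot counts even in cells incapable of autophagy, possibly through such side actions.

Here, 2.5 µM GsMTx-4 also reduces calcium responses through P2X1 by about 40%. This ATP-gated channel supports thrombus growth in whole blood, so you could overstate the mechanosensitive effect and recruit too few donors to resolve the real one. Pilot the comparison with P2X1 fully blocked.

1. Verify that 1 µM NF449 abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets with external calcium and 0.32 U/mL apyrase.
2. Draw enough for four solvent-matched runs: vehicle, GsMTx-4, NF449 and both.
3. Calculate 100 × (1 − both/NF449 alone) for each donor.
4. Set donor numbers from that quantity's spread and the precision you need.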